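Tests that share a weak step can be wrong in unison. Chromatin immunoprecipitation, which maps proteins on DNA, can miss sites near gene starts, possibly because other machinery obstructs capture. A second survey built on that principle tends to miss them again, making the absence look convincing.

My other reading concerns fluorescent reporters that retain a fragment of the protein they replace. An antibody meant to verify the reporter can recognize that fragment, so the two signals coincide even in the wrong cells.

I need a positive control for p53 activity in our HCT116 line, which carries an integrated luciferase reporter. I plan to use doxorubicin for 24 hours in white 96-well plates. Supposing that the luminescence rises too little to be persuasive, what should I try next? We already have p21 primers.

Those primers would give me another view of the same process, vulnerable to the same disturbance, like that second survey. Both assays read transcription from chromatin, and their agreement could flatter my control as the antibody flatters its reporter.

Nucleosome-destabilizing intercalators, doxorubicin included, can drive the reporter without p53, probably by loosening promoters. At least one drives native targets that way too, so matching qPCR wouldn't establish activation. Reports conflict, and our line needs its own check.

Next I'll try etoposide, which breaks DNA while leaving histones in place, beside doxorubicin in parental and matched p53-knockout cells. I'll adopt it if it gives a clear signal that the knockout abolishes.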